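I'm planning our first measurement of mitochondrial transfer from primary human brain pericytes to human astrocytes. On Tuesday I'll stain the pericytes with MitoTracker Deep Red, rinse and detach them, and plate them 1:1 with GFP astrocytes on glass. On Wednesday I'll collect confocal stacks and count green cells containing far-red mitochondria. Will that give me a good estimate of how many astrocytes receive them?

Wednesday's count would risk overstating transfer. Pericytes mixed so soon after staining pass dye passively to astrocytes, whose own mitochondria can then look like donated ones. Even a perfect stack shows only that a labeled mitochondrion lies inside the astrocyte, without telling you where it came from.

Move the staining to Monday. Give the attached pericytes 100 nM MitoTracker Deep Red FM in complete growth medium for 20 minutes. Wash extensively with PBS and then five times with growth medium. Now leave them in dye-free growth medium for about 24 hours. This wait is the change that matters most: afterward, passive staining is virtually absent, and the pericytes' mitochondria are still visibly labeled.

On Tuesday, rinse with PBS, trypsinize, spin down and wash the pellet twice. Count the cells and plate them 1:1 with your astrocytes.

Keep Wednesday's microscope booking. Use the stacks to count astrocytes with labeled mitochondria inside them, and record some time-lapse sequences to follow mitochondria moving from one cell to the other.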